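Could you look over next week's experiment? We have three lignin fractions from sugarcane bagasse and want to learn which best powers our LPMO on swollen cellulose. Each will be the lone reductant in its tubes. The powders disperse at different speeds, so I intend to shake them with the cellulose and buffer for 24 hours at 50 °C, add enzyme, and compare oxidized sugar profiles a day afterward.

Drop the first shaking period and add the enzyme as soon as each dry fraction meets the cellulose and buffer. Keep that gap brief and uniform, and do not rinse the powders. If the enzyme is late, reschedule the entire setup.

Your dispersal step could cost product despite retaining every ingredient, which might distort the ranking. Experience elsewhere is inconsistent and the data are slim, so try both schedules in replicate with matched enzyme exposure. Restore the step only if background-subtracted yields roughly match or beat immediate mixing for each fraction.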